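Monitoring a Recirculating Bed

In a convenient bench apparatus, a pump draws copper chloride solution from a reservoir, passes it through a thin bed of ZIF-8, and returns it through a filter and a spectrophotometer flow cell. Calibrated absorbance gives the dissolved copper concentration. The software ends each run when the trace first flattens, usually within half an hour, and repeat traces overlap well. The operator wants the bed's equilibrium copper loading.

The first flat stretch may be the bottom of a dip. ZIF-8 can transform in copper solution and return some of the metal it has caught, and a closed loop allows this just as a flask does. The early loading is therefore no guaranteed minimum, however large the bed or repeatable the trace.

Disable the automatic stop. Record continuously for two hours, then take readings out to 24 hours, checking the baseline against a blank. Plot concentration and look for a climb larger than the scatter between runs. Once several late readings agree, calculate q = (C₀ − C)V/m, where C₀ is the starting concentration, C the late concentration, V the whole loop's liquid volume, and m the initial bed mass. Report any earlier maximum loading as transient. Compare diffraction patterns of fresh and used packing to establish which solid holds the copper.

Batch loadings can settle roughly 20–25% below the half-hour value. Laboratories do not all see this, so let your own extended trace establish whether there is a loss and how large it is.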